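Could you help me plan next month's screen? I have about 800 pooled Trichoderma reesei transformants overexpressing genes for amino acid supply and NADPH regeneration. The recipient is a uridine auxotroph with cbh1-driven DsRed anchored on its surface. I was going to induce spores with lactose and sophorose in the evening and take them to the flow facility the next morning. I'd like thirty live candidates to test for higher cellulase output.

Move your booking to four days after inoculation and bring protoplasts. Metabolic improvements can be invisible in germlings, probably because supply only falls short once secretion is intense. Your DsRed should remain bright enough after wall removal.

Give pool and parent 24 hours at 28 °C in 2% glucose minimal medium. Pass one-tenth volume into 2% microcrystalline cellulose minimal medium for 72 hours at 160 rpm. Release protoplasts at 30 °C using 10 mg/mL lysing enzymes plus 1 mg/mL cellulase in stabilized buffer, then filter.

Sort gently in 1 M sorbitol, taking the tail above the parent. If the two overlap, try a longer induction. Around one in three will recover, so put ninety into separate wells of minimal medium with 2% glucose and 1 M sorbitol. After 96 hours at 28 °C, sporulate them on potato dextrose agar.

This approach is only lightly tested, so expect some false leads. Check day-five endoglucanase per unit of mycelial protein against random picks and a marker-matched parent. Your auxotroph could flatter every clone.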